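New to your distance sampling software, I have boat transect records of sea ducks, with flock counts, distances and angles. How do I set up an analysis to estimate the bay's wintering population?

Set it up as a conventional line transect analysis with flocks as clusters. The software estimates flock density, then multiplies by expected flock size and the bay's area.

Prepare one row per flock, with stratum, stratum area, transect ID, transect length, perpendicular distance and flock size. Perpendicular distance is radial distance times the sine of the angle from the trackline, so convert any compass bearings first. Keep transects without sightings as rows with a blank distance. For repeat visits, keep the same transect ID and enter length times visits as effort, halving it if you watched only one side. Check your units, and use only birds first seen on the water, at their position before flushing, because passing fliers inflate density.

Plot the distances and truncate roughly the farthest 5 percent. Fit a half-normal with cosine adjustments, a hazard-rate with polynomial adjustments and a uniform with cosine adjustments. Compare AIC at the same truncation distance, and check the fit near the line. You want about 60 to 80 flocks, so pool similar species if you are short. A spike at zero usually means rounded angles, which grouping into distance intervals can ease. A dip suggests birds moved away before being recorded, making the estimate low.

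Large flocks are easier to see far away, so use size-bias regression or include log flock size as a covariate. Try sea state too if it varied. Any huge rafts that were censused separately should be left out and added to the total afterwards.

Report abundance with its CV and 95 percent confidence interval. You need about 10 to 20 lines for a dependable variance, and repeat visits give the average number present over those dates. Birds underwater as you pass will make it somewhat low. Finally, apply the density only to water your lines represent. If the boat avoided the shallows, exclude them and count them from shore, since sea duck density changes sharply with depth.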